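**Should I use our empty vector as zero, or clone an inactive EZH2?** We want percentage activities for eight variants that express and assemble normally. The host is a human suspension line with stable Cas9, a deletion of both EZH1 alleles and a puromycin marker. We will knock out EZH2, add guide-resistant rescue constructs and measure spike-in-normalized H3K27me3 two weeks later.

**Best answer.** People usually ask whether Cas9 will cut the rescue, but your constructs are guide-resistant.

The subtler issue is whether a supposed blank has an effect of its own, which would mask part of what you hope to detect. In mouse optogenetics, for instance, test-phase light can reduce even controls to chance in a maze, leaving no deficit to find. In EZH2 assays, EZH1 rises in unrescued knockouts and subsides on rescue, probably lifting the empty-vector baseline and making variants look too weak.

For that to happen, a second enzyme must be available to fill the vacancy. EZH1 is the only other catalytic subunit of PRC2, and your cells cannot make it. Once EZH2 is gone, they have no working complex, whether they receive empty vector or dead protein.

Use the vector you have. Run it alongside wild type in each replicate, and set them to 0% and 100%.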